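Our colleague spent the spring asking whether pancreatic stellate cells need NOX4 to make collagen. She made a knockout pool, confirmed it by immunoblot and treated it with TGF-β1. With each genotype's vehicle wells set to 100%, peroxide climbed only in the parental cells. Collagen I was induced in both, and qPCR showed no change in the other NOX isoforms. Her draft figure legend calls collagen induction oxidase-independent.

Data like these can arise when a second oxidase keeps peroxide high all the time. A NOX4 knockout may lose its TGF-β response yet have greater basal output, supplied by NOX1. Because NOX1 activity depends on partners, its expression can stay level while the shared subunit p22phox increases. Setting each vehicle to 100% erases any baseline difference, and isoform qPCR misses the partners.

Her priority is to return to the raw readings and plot H₂O₂ / (mg protein × hours) for all four groups on one axis. Low, flat knockout values would show depletion, whereas high, flat values would point to another source. She should also measure p22phox, NOXO1, NOXA1 and RAC1, then transfect the knockout with NOX1 siRNA alongside a non-targeting control. Redundancy is supported if peroxide and collagen induction both drop.

This pattern comes from limited work in liver stellate cells, and other reports disagree, so she must test it in pancreatic cells. Meanwhile, her legend should say only that losing NOX4 was insufficient to block induction.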